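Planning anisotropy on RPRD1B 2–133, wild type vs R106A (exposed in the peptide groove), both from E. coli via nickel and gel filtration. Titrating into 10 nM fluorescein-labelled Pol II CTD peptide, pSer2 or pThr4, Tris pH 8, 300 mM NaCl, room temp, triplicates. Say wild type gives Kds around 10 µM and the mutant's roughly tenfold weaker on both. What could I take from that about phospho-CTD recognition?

You could conclude that Arg106 contributes substantially, and about equally, to binding the pSer2 and pThr4 peptides. Going from about 10 to 100 µM costs roughly 1.4 kcal/mol, which fits the same arginine contacting the phosphate in either position while the rest of the groove supplies the remaining affinity.

An equal loss on both does make me ask whether the mutant is simply less well folded. But for unfolding alone to give a tenfold shift, about 90% of the protein would have to be unfolded or inactive at room temperature. That's very unlikely after replacing an exposed arginine with alanine in a helical domain, since the core is untouched, and damage on that scale should be obvious as aggregation or shifted elution during your gel filtration.

I'd therefore read it as a lost binding contact, of a reasonable size for a salt bridge in 300 mM NaCl. It supports a shared way of recognising the two marks, with Arg106 important for both.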